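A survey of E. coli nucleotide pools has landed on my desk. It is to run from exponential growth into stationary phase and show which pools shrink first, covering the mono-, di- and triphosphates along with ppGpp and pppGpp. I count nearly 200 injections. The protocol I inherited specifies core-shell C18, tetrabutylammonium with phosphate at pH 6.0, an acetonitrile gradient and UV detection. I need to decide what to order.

Ordinarily I would stock spare columns and swap whenever a peak went bad, but here that could discard most of each column's life. In this assay, ppGpp splits after just 30–50 runs on at least one core-shell product, whose lifetime is put at roughly 250.

What restores it is regular washing with 50 mM EDTA at pH 8.0, which sharpens the triphosphates too. After looking up our column's pH range, I will schedule a mostly-water rinse, the wash, another rinse and re-equilibration. A provisional interval is 20–25 injections, and I will shorten it if my ppGpp standard deforms sooner.

That covers most housekeeping nucleotides, though GMP and IMP will share a peak. It does not rescue the alarmones. pppGpp stays invisible, while ppGpp is usually undetectable at basal levels and badly resolved when induced. A separate strong anion-exchange run quantifies ppGpp and induced pppGpp, with about 5 OD600 units needed to see basal ppGpp. My early samples must therefore be larger in volume.

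I will order EDTA and an anion-exchange column instead of a stack of C18 spares.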